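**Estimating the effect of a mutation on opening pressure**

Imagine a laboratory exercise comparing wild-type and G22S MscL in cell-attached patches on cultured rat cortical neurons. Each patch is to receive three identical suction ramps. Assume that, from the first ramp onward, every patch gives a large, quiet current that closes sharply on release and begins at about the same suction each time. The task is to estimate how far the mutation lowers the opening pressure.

Averaging ramps is sound when they all measure the same kind of event. With MscL in neurons, trouble arises when some sweeps contain partial responses, which are bursts of small currents. Those begin at nearly equal suction in wild type and G22S, whereas the larger full responses distinguish the variants clearly. Pooling the two, or relying on an initial sweep that happens to be partial, can then understate the mutation's effect.

Here the currents are large and quiet and close sharply, so they are already full responses. Their thresholds also hold steady from the beginning. There is no mixture to separate and nothing to gain by waiting for later cycles, so the ordinary procedure applies.

1. Use the same ramp speed, peak suction, rest interval and pipette potential in both groups, and keep pipette sizes similar.
2. Code the recordings so that the person measuring them does not know the variant.
3. Choose one criterion for departure from baseline, and read the suction at that point on each of the three ramps.
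4. Average the three readings to obtain a single threshold for each cell. Repeated ramps improve that value, but they do not count as independent replicates.
5. Treating suction as a positive quantity, subtract the G22S group mean from the wild-type group mean. A positive result means that the mutant opens more readily.
6. Find the standard error of the difference by dividing each group's variance by its number of cells, adding the two results and taking the square root. Use it to form a Welch confidence interval.

A difference on the order of 50 mmHg is expected for full responses in these neurons. It describes channel opening and need not imply that G22S cells fire more easily. Keep the three-ramp protocol, and report the difference in means with its interval and the cell counts.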